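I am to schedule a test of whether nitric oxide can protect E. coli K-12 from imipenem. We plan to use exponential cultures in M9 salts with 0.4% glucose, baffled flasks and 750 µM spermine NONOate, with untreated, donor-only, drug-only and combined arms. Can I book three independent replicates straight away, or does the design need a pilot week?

There is only one growth condition, which gives me pause. An effect that emerges under scarcity can vanish amid plenty. In adenine-requiring yeast, for unknown reasons, an introduced mitochondrial protease detectably clears its targets only once adenine runs short.

For that to trouble me, my cells would have to be lavishly fed. In rich broth, E. coli gains little protection from nitric oxide, probably because it retains the proton motive force on which killing depends. But these cultures get only salts and glucose, which is where protection shows clearly.

I'll book the three runs on separate days, each from a fresh colony. For each arm I'll divide final by initial colony counts, then report protection in this medium as log10 of combined survival over drug-only survival.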